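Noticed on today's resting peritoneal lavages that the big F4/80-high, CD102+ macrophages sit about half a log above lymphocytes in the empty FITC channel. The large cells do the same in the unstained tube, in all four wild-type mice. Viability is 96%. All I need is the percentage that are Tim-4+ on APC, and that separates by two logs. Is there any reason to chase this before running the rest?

No, go ahead and run the rest. Large resident peritoneal macrophages are naturally autofluorescent, especially in the green channels, and half a log above lymphocytes is entirely ordinary. Seeing it in the unstained cells from all four mice shows that it comes from the cells themselves. Autofluorescence is much weaker in APC, and with two logs of separation it won't affect your Tim-4 percentage.

Keep the same settings, gate on the live, single F4/80-high CD102+ cells, and put the Tim-4 gate in the gap, judging the negative against macrophages rather than lymphocytes. Leave FITC empty and don't try to compensate the signal away. In resting mice, expect most of these cells to be Tim-4+.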